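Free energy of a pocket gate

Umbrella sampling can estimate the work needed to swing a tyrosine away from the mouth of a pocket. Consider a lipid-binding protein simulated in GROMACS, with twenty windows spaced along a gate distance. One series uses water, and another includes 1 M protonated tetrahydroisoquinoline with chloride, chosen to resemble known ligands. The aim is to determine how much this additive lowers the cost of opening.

The natural first move is to check window overlap and subtract the two profiles. Good overlap, however, says nothing about whether the additive stayed dispersed. At this ionic strength, electrostatic screening acts over roughly 3 Å, and aromatic cations may pile together. The gate then encounters fewer free molecules than intended.

Run a pilot before filling the windows. Look for long-lived clusters and a tall peak between 3.5 and 6 Å in the ring-centre pair distribution. If both appear, construct an uncharged virtual site at the centre of each additive's aromatic ring. Assign site pairs a Lennard-Jones minimum at 12 Å with a depth of 0.0001 kcal/mol. In GROMACS units, these become σ = 1.069 nm and ε = 0.0004184 kJ/mol. Give the atom type zero parameters and enter only its self-pair under nonbond_params, so that protein and water feel no added force.

This choice has little validation beyond protonated isoindoline. Confirm that the peak disappears and the distribution approaches one, then use the same model in every additive window, excluding the mixing time. The resulting profile describes an additive deliberately kept dispersed.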